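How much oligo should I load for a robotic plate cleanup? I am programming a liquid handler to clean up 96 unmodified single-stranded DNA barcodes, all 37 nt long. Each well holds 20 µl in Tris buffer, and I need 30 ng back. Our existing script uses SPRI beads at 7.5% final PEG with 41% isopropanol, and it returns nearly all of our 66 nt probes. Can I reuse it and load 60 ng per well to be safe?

Best answer: The usual move is to borrow a working script and double the input, but that assumes recovery falls gently with length. It falls steeply. Conditions that capture nearly all of a 66-mer capture only around a tenth of a 37-mer, so you would get roughly 6 ng.

First, raise the isopropanol. At your PEG concentration, a 58-mer is half bound near 39%, a 37-mer near 48% and a 30-mer near 53%. You want at least 51%, where about four-fifths of your barcode should come back.

Next, reprogram both dispenses, because adding alcohol alone dilutes the PEG. With X as sample volume and Q as percent isopropanol, total volume is V = X/(0.625 − Q/100). Dispense 0.375V of beads in 20% PEG and 2.5 M NaCl, plus QV/100 of pure isopropanol. For you, that means 65.2 µl of beads and 88.7 µl of isopropanol, about 174 µl altogether. Mix, let the DNA bind, magnetize, wash and elute. Verify the robot's alcohol delivery, as falling three points short can nearly halve your yield.

Then work out the load. Dividing 30 ng by 0.8 gives about 38 ng, so your 60 ng would now provide a real margin.

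If you have already run a plate and kept the supernatants, bring them to 54.5%. Using the original 20 µl, the cumulative additions must reach 93.8 µl of beads and 136.3 µl of isopropanol. Make sure the wells hold 250 µl with room to mix.

Finally, try individual barcodes at 48%, 51% and 54%, comparing input and eluate by fluorometry. Check any pooled samples on a gel too. My figures are only a guide from one bead formulation, and need recalibrating for modified oligos, duplexes, RNA or PEG-containing buffers. Don't count on this for barcodes near 20 nt.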